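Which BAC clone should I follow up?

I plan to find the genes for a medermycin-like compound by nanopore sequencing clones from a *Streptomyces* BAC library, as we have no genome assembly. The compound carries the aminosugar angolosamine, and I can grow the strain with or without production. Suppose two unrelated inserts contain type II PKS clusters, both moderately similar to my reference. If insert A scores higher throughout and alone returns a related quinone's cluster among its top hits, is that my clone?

Keep both for now. Sequencing clones leaves you with the same choice as sequencing a genome, and in *Streptomyces* genomes the real producer can lose on every core gene while only its competitor lists a structural relative's cluster among its best hits. Griseusin is such a case.

Labs differ in what they find here, so let your own strain tell you. Run RT-qPCR for each ketosynthase in matched cultures with and without production. If only one rises with the compound, that is your likely source.

Meanwhile, try tblastn with characterized angolosamine enzymes. Search all your sequence, including overlapping clones, because an insert can end partway through a cluster. See whether the best hits sit with a ketosynthase, chain length factor and acyl carrier protein. If only B has that combination, start from the hypothesis that B makes the entire molecule. A's score is no reason to credit it with the backbone.

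You can confirm by inactivating the ketosynthase in the parent strain, looking for product loss under producing conditions, and complementing. Put your effort first into whichever clone has both sets of genes.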